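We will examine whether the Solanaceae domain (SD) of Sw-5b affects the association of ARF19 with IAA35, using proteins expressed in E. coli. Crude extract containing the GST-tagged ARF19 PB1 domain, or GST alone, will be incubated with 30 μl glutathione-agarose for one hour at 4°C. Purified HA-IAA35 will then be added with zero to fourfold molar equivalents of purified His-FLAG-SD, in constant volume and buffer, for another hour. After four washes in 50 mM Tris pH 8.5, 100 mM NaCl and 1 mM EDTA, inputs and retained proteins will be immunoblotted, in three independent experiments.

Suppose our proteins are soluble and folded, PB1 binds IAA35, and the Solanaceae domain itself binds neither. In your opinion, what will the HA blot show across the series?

The HA blot should show an IAA35 band of essentially constant intensity in every GST-PB1 lane, from zero to fourfold SD. The GST-only lanes should have little or no signal, and the HA inputs should be equal.

To compete, SD would have to occupy a binding surface on PB1 or IAA35, or alter one partner by binding elsewhere on it. Since it binds neither, it leaves both the free concentrations and their affinity unchanged. It will stay in the supernatant and be removed by the washes, so a FLAG blot should show it rising across the inputs but absent, or at background, on the beads.

Could adding more tagged protein lower retention simply through its tags or bulk? That would require the tags to engage the resin or a partner, or enough protein to change the solution appreciably. His and FLAG tags have no meaningful affinity for glutathione-agarose or GST, and the tagged SD binds neither partner. At typical pull-down concentrations, a fourfold excess is roughly a fraction of a milligram per millilitre or less, whereas crowding generally needs tens of milligrams per millilitre. Volume and buffer are constant too, so there is no reason to expect a decline.

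Across the three experiments, HA signal normalised to retained GST-PB1 should show only ordinary scatter, indicating that SD does not directly affect the PB1–IAA35 association under these conditions.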